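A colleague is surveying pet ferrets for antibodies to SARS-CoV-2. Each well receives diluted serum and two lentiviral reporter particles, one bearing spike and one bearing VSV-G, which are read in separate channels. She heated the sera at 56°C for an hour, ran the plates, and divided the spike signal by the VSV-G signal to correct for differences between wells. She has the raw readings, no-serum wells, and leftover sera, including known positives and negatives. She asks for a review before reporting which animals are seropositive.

The division needs checking first, because it could turn positive animals into negatives. It assumes that serum leaves the VSV-G particles alone, but ferret serum can neutralize them nonspecifically, even after heating and receptor-destroying enzyme treatment. The animals need never have met VSV.

Apparent spike infectivity equals true infectivity divided by the standard's surviving fraction. If half the standard were lost, a true 30% would read as 60% and miss a 50% cutoff. Expect any distortion to be greatest in concentrated serum, where weak positives are detected.

She should proceed as follows.

1. Separate the channels. For each, calculate percent infectivity as 100 × (signal with serum − background) / (signal without serum − background), and plot it against dilution.
2. Obtain particles bearing RdPro, a modified envelope from the feline endogenous retrovirus RD114. It is the first choice for ferrets because their sera are reported to spare it.
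3. Pilot RdPro beside VSV-G with several positive and negative sera, preferably including pre-exposure bleeds. Keep the survey's cells, backbone, and serum treatment, and cover every dilution, especially the most concentrated.
4. Accept a standard that stays near 100% without a dose-dependent trend, taking the tolerance from the scatter among no-serum replicates. Only then set plate acceptance rules.
5. If VSV-G alone falls and negative sera spare the spike particles, treat the effect as probably peculiar to VSV-G. If both controls fall, investigate cytotoxicity or general inhibition. If negative sera inhibit spike, investigate residual inhibitors or unrecognized exposure.
6. Rerun with the accepted standard. If an inhibited VSV-G is all she has, she should normalize to no-serum wells and judge specificity from paired pre-exposure bleeds where they exist.

The evidence for this inhibition is thin, and its size and frequency are unknown. She should therefore verify RdPro too, and recheck whenever the serum source or treatment changes.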